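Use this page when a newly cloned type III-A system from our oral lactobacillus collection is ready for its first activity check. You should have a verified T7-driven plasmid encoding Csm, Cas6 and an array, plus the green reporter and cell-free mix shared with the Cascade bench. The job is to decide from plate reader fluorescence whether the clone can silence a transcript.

1. Pick several targets early in the transcript, because active complexes may fail at late sites. Avoid flanks complementary to the crRNA tag, which prevent Cas10 activation.
2. Prepare nontargeting and template-strand guides to establish the baseline and RNA specificity.
3. **Add everything together.** Use 1 nM effector plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. This step matters most, because the pre-expression that helps Cascade can wipe out Csm repression.
4. Divide each 12 µL reaction into two 5 µL wells to expose pipetting errors. Read immediately and for 16 hours at 29°C.
5. Remove background and normalize with endpoint (targeting − blank)/(nontargeting − blank), using plain mix as the blank. Apply Welch's t-test across three independent experiments, since paired wells are not independent.
6. Log negatives as unresolved. Redo any preincubated reaction with simultaneous addition, then try other early targets.
7. Before changing schedules, run a working guide both ways with separate nontargeting controls. Support for our timing and target preferences is thin, and your system may differ.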